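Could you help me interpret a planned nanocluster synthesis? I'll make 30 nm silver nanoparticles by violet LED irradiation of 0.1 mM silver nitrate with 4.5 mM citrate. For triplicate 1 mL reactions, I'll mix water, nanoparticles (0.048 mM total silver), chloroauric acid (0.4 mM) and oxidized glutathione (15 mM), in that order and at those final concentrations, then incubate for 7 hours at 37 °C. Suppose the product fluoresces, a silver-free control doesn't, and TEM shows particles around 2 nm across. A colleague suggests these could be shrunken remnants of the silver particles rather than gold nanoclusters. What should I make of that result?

That result would most reasonably mean you have made gold-based nanoclusters, possibly containing some silver. Shrunken silver particles are a very unlikely explanation.

Your colleague is right that ordinary TEM can't readily tell the two metals apart at 2 nm, but the quantities argue strongly against remnants. Gold(III) oxidizes metallic silver, consuming three silver atoms for each gold atom deposited. Your 0.048 mM silver therefore needs only 0.016 mM gold(III) to oxidize it completely, and you supply 25 times that. The two also meet before the glutathione goes in, so the silver is attacked without its protection.

To shrink from 30 nm to 2 nm, each particle would have to lose about 99.97% of its atoms and then stop reacting, just when it is smallest and most easily oxidized. Even if that happened, you would have only one remnant per starting particle, holding about 14 nM silver in total. That is a poor candidate for an abundant population of small particles or for the fluorescence. Gold clusters capped by glutathione-derived ligands account naturally for both.

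The dark control shows that the silver preparation is needed for emission under these conditions. The oxidized silver stays in the tube, and some may be incorporated into the clusters, so I would describe the product as fluorescent, roughly 2 nm gold nanoclusters formed with the help of silver nanoparticles, without claiming that they are pure gold.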